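Dear student,

To learn whether two bacterial shell proteins assemble together, one tags both, captures one and looks for the other. With CcmK3 and CcmK4, tagging both C-termini understates the association, probably in part because tagged CcmK4 gets cleaved.

Sensor builders likewise attach two fluorescent proteins to a hinged protein to report its closure. Inserting them in the moving loops can yield fewer working sensors than using the ends, probably because they hinder folding or motion. In both cases, the means of watching disturbs the thing watched.

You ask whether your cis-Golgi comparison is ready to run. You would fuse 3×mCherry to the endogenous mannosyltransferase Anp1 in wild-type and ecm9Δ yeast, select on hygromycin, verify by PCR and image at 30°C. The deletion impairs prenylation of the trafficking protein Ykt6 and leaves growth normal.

You too are loading a working protein, which risks its function. Anp1 corresponds to the hinged protein, and its probable weakening may cost you the mutant strain altogether. Unlike the sensor, though, this cannot be solved just by moving the tag. Anp1 is depleted from the ecm9Δ Golgi anyway, so dim cisternae could be scored as absent.

Change the primers first. Good growth does not make Anp1 or Mnn9 safe here, and you need a marker outside their pathway. Use Yol107w-3×EGFP, which this mutant accepts. Transform both strains together, with SEC7 tagging as a positive control, and check overlap with Anp1 in wild-type cells.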